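How many things does one mutation break?

Certain enzymes attach isoleucine to transfer RNA and correct mistakes at a distant site. A substitution intended to stop correction can also slow attachment, for unknown reasons. An unwary experimenter attributes the entire change to missing proofreading.

Legionella bacteria use an adaptor, IcmS, to export selected proteins. Without it, cells entering stationary phase also destroy part of the export machine. Proteins that never needed the adaptor then seem to need it.

The common pattern is that an unplanned loss gets counted as part of the planned one.

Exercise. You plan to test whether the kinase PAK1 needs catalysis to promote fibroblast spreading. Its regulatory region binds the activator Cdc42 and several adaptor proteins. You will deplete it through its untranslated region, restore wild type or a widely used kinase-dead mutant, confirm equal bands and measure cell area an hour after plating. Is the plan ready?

Solution. Phosphorylation is the planned loss, corresponding to proofreading or IcmS. Conformation or adaptor binding could be the unplanned one, corresponding to attachment or the export machine. If either suffers, poor spreading would overstate the need for catalysis. This remains a possibility to check. Earlier harvesting solves the Legionella problem, but timing cannot repair a defect built into a protein.

The plan therefore needs independent routes to inactivity. A standard dead mutant may fail despite good expression while another rescues completely, as RNase L R667A and activator-binding mutant Y312A do in migration assays. Add a single Cdc42-contact substitution and an intact regulatory fragment lacking the kinase domain. Match expression and assay activity, since regulatory mutations can also switch kinases on. Tabulate activity against spreading, and treat any verified inactive rescuer as evidence that catalysis is dispensable.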